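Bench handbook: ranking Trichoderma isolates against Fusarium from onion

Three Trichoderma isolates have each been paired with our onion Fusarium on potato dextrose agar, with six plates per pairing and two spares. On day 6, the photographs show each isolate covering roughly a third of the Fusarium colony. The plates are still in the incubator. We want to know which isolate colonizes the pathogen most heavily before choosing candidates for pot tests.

Count Trichoderma DNA copies in the whole pathogen colony. An isolate can advance underneath along the agar, or grow more thickly, without covering more surface.

1. Collect all mycelium inside the Fusarium outline, including the overgrowth and the layer touching the agar. Plugs and shallow scrapes miss patchy or buried growth. Leave outside Trichoderma behind.
2. Weigh, freeze and homogenize each harvest separately, so that a weighed portion represents its colony, and extract that portion.
3. Run absolute qPCR with Trichoderma-specific primers. Choose a target that is single-copy in every isolate, so counts are comparable. Fusarium alone must give no signal.
4. Calibrate with tenfold standards, fitting Cq = a + b × log10(copies). Each reaction contains N = 10^((Cq − a)/b) copies.
5. Scale to the colony: N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Use totals, because Trichoderma's share also rises when Fusarium declines.
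6. Compare log10 totals, with plates as replicates. A mean difference d is 10^d-fold.

More DNA does not prove disease control, so the pot tests remain necessary.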